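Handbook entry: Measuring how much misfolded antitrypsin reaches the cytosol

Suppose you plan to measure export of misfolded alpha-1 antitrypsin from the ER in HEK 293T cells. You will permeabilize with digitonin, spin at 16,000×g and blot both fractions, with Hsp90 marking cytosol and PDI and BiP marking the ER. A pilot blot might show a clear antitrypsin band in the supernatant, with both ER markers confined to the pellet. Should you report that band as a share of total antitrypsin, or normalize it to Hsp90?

Use the share of the total, but clear the supernatant first. In digitonin-permeabilized mammalian cells, small membranes can stay suspended at 16,000×g with cargo inside, even when PDI and BiP appear only in the pellet. Either calculation would count that cargo as cytosolic. The size of the error has to be checked for antitrypsin itself.

1. Permeabilize the cells. A workable recipe is 2×10^6 cells in 100 µl of buffer with 0.01% digitonin for 10 minutes on ice.
2. Spin at 16,000×g for 10 minutes at 4°C. Save the pellet and a supernatant aliquot. The aliquot gives an upper bound on the free protein extracted.
3. Spin the remaining supernatant at 100,000×g for 30 minutes at 4°C, and keep both fractions. This step matters most, because it clears detectable membrane carryover while free protein stays dissolved.
4. Blot equal cell equivalents for antitrypsin, PDI, BiP, Hsp90 and ERGIC-53. PDI and BiP check for ER rupture, but cannot report on membranes that lack them. The membrane protein ERGIC-53 can reveal carryover that they miss.
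5. Confirm that the final supernatant retains Hsp90 and lacks the other three markers.
6. Divide the antitrypsin signal in the final supernatant by the sum of that signal and those in both pellets. Describe this as the soluble share extracted, since some cytosolic protein may remain in the cells.
7. If your conclusion depends on enclosure, treat the first supernatant with 0.3 mg/ml trypsin for one hour at 4°C and stop with 4 mM TLCK. Include purified protein and detergent controls. Enclosed protein survives unless detergent is present, which distinguishes it from exposed protein that also pellets.

If antitrypsin stays soluble while ERGIC-53 clears, use one spin for this substrate and condition. If an appreciable share pellets, keep both spins and score only the cleared supernatant.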